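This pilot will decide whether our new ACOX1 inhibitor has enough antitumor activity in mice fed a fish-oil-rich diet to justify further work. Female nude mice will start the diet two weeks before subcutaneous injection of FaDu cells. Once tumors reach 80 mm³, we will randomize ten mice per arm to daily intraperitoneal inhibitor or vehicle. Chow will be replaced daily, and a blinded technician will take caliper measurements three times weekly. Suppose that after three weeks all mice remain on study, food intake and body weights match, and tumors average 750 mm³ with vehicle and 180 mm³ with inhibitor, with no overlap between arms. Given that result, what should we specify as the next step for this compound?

Both arms began at 80 mm³, so vehicle tumors gained 670 mm³ and treated tumors gained 100. That is about 85 percent less growth, though it is not regression. Let's see whether anything could have manufactured so large a gap.

Caliper estimates work for compact lumps under a thin, constant layer of skin. A drug that alters fat metabolism might change that layer. But these volumes correspond to spheres about 11 and 7 mm across, and a nude mouse's skin and fat could hardly account for four millimeters. Blinding also makes measurement bias unlikely.

Could the treated mice simply be underfed or sick? Their intake and weights match, and none dropped out, so neither wasting nor selective loss explains the result. Fish oil oxidizes readily, but you replace the chow daily and both arms eat it. Chance is a poor explanation for complete separation between randomized groups of ten.

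Now consider the missing ordinary diet arm. You would need it to claim that fish oil contributes to the effect, just as you would need more evidence to credit ACOX1 itself. Your pilot, however, asks only whether the compound works in mice on this diet, and vehicle on the same diet is the right comparison.

Body weight deserves a second look, because it serves as a safety measure mainly for drugs that cause wasting. Blocking peroxisomal fat oxidation while feeding abundant long-chain fats could produce an enlarged, fatty liver without any weight loss. That is a risk for choosing a dose, but it gives little reason to doubt the tumor result.

I would therefore record a go decision and specify a dose-response study in the same model and diet, including the current dose, to find the lowest one that holds tumors back. At its endpoint, measure ACOX1 inhibition in the tumors and examine the livers for injury. I am very confident that this result would justify further work, while the mechanism and safety margin remain open.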